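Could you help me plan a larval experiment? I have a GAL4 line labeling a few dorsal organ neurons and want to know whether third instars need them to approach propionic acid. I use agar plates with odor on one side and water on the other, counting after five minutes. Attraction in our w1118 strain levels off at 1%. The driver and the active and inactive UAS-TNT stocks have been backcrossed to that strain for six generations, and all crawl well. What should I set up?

Most people would cross the driver to both TNT stocks and compare the offspring at 1%. That can exaggerate the neurons' role or invent one, because the active strain can apparently lose attraction with no driver present. Your wild-type plateau does not show what dose that strain needs. Backcrossing leaves the insertion in place, inactive TNT cannot reproduce any leak of active protein, and good crawling does not establish good smelling. The cause is unproven and the evidence is limited to one odor and assay, so measure the effect in your flies.

First, make four genotypes: driver with active TNT (A), driver with inactive TNT (B), active TNT crossed to w1118 (C), and inactive TNT crossed to w1118 (D).

Next comes the decision that matters most. Pilot B, C and D at several concentrations, such as 1%, 2.5% and 5%, watching C especially. Pick the lowest at which all three show robust, similar attraction. You may need 5%, but keep 1% if it passes. Commit to the dose before testing A.

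Then run all four side by side, with roughly 20 plates per genotype and 50 larvae per plate. For each plate, subtract the water-zone count from the odor-zone count and divide by their sum.

Analyze these indices by two-way ANOVA, with driver presence and TNT form as factors. In post-hoc tests, A must fall below both B and C. Give (A − B) − (C − D), with its confidence interval, as the specific effect. If C drops as far as A, you have not shown a role for these neurons, however large the gap between A and B.

Finally, verify that an unrelated driver with active TNT preserves attraction, and test a mutant for the cells' receptor if one exists. State your conclusion for the chosen concentration only, since equally attractive doses can rely on different pathways.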